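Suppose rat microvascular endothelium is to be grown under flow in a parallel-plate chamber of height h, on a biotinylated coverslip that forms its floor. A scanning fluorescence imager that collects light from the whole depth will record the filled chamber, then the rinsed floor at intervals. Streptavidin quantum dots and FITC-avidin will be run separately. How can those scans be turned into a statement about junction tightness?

Start with tracer at concentration C above a monolayer of area A. If everything that crosses is captured, the bound amount N grows as dN/dt = PCA, where P is permeability.

With linear brightness k, the filled chamber of volume V gives L = kCV, and the captured tracer gives S = kN. Substitution yields

P = (dS/dt)/L × V/A,

where V/A equals h.

However, the imager also counts any amount M held on or inside cells. Thus S = k(N + M), and

apparent P = P + (dM/dt)/(CA).

Moreover, P itself includes every route across. Nothing in the slope singles out junctions.

This matters for 15–20 nm streptavidin dots, which on these cells at rest read near four times the smaller avidin. Expect that in this chamber too. Whether the excess belongs to N or M has not been settled, and the algebra cannot separate them.

Location supplies a usable link to junctions: after platelet-activating factor, avidin collects along borders, whereas dots spread over cell bodies. Therefore present the dot result on its own as apparent permeability, and judge tightness from avidin's slope and border deposits.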